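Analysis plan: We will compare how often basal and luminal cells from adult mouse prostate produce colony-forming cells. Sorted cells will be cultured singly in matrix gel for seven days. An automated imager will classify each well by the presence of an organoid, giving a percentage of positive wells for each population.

Visual scoring misses about half of mouse mammary CD61+ luminal wells containing colony-forming cells, but few basal wells, distorting their ranking. Whether this extends to prostate or automated imaging is unknown.

We will therefore image pilot wells from both populations, replate every well individually in a colony assay, including imager-negative wells, and compare paired results. Output per positive clone will be reported separately.

If agreement is close in both populations, we will use imaging. If missed wells change the comparison, frequency will be colony-yielding wells after replating divided by all wells assayed.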